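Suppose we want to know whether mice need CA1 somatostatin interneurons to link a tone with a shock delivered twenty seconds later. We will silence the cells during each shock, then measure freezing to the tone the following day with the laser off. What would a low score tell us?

Freezing requires both storage and an effective trigger. In mouse contextual conditioning, shock-paired silencing of these cells leaves an association that silencing triggers again. A low score without light therefore cannot establish absent storage. Laboratories disagree in their findings, so check this task directly.

Supply the candidate trigger: run 5 minutes off, 3 on and 2 off, without tones, in counterbalanced training and novel contexts. Subtract percent freezing in the last 2 pre-light minutes from that under light. If either difference is positive, reversible and exclusive to light-trained opsin mice, report stored fear without claiming tone learning.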